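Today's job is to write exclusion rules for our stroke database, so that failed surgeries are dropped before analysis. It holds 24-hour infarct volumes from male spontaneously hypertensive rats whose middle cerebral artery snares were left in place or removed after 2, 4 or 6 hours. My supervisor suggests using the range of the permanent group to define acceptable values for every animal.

Reopening at 6 hours can produce infarcts about half again as large as never reopening, even when earlier removal makes no difference. A shared cutoff could therefore discard sound surgeries and hide reperfusion injury. I will provisionally center the 6-hour expectation on 1.5 times our permanent mean, and exclude animals only for documented faults such as failed reflow. The evidence is sparse and not every lab sees this, so I will compare our own untreated groups before any filtering, checking whether swelling rises too and whether shams are clean.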